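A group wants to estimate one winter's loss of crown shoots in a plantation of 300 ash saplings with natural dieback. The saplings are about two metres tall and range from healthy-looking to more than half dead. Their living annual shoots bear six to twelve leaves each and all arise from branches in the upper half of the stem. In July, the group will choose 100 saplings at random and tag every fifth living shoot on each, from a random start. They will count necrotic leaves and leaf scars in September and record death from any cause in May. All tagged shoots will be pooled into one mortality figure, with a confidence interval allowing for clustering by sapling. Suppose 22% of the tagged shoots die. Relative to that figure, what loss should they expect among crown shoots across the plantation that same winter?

The 22% will carry over to the plantation only if the tagged shoots fairly represent its crown shoots. Position could matter in ash dieback, because diseased trees often produce basal sprouts whose exposure and survival differ from those of shoots higher up. On these saplings, however, every living annual shoot arises from a branch in the upper half of the stem. There is no separate population of low sprouts to enter the sample, so the shoots tagged are crown shoots.

The wide range of health raises a question about weighting. A nearly healthy sapling may carry many living shoots and lose few, while a half-dead one may carry few and lose most. Tagging a fixed number per tree would give the sick trees too much influence. Tagging every fifth shoot makes each tree contribute in proportion to what it carries, and with one third of the saplings chosen at random, every living shoot in the plantation has the same one in fifteen chance of selection. Pooling is therefore appropriate, and the interval already allows for shoots on one tree sharing a fate.

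Could the observations themselves change the loss? The fungus commonly enters shoots through infected leaves and their stalks, so removing leaves could protect tagged shoots. The September visit only counts necrotic leaves and scars, leaving that route intact. Nor do those counts decide which shoots stay in the sample. Death from any cause is recorded, so no diagnosis is required, although the figure cannot be attributed wholly to dieback.

Timing leaves a little uncertainty. The period from July to May could include some deaths before winter, but shoot lesions from summer infection develop mainly over autumn and winter, so this should matter little. Differences in weather and spore load between years do not arise, because the estimate concerns the same stand in the same season.

The group should expect about 22% of the plantation's living crown shoots to be lost, with their clustered confidence interval as a fair statement of the uncertainty.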